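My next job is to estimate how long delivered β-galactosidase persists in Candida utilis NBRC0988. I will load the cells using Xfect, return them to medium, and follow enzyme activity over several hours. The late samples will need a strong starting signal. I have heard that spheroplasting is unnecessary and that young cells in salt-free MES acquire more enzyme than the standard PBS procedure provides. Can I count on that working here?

Yes. With this strain, carrier and enzyme, active protein enters through the intact wall, and total activity is similar to that of spheroplasts. Early-log cells in salt-free MES give about two and a half times the total of the standard PBS procedure. That figure includes enzyme on the surface, so I need my own internal measurement at time zero.

I'll grow the cells in YPD and catch them below an OD600 of 1. They go into 10 mM MES, pH 6.0, without salt, at 4 × 10⁷ per mL. The harvest and the buffer are the two things I most need to get right.

For each reaction, I'll combine 4 µg of enzyme with Xfect at the manufacturer's dose and volume, and leave it for 30 minutes at room temperature. A parallel tube gets enzyme alone. I'll expose the cells for 60 minutes at 30°C, wash with PBS, and start the clock when they return to medium.

Enzyme lost from the surface would muddle my decay curve. Every sample, including the first, therefore gets 1% trypsin in PBS for 5 minutes at 37°C before I wash, lyse and assay it. I'll subtract the matching control and follow activity per volume of culture, so that cell division doesn't masquerade as decay.

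Trypsin won't tell me whether the surviving enzyme is in the cytosol, endosomes or vacuoles. Without a separate localization check, I'll describe the result as persistence of internal activity.

It is conceivable that enzyme clinging to the wall hides an internal advantage for spheroplasts. I'll pursue that only if my starting signal is inadequate, by loading both preparations in one osmotically supported buffer and comparing equal cell numbers after trypsin. For this time course, I'm using intact early-log cells in MES.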